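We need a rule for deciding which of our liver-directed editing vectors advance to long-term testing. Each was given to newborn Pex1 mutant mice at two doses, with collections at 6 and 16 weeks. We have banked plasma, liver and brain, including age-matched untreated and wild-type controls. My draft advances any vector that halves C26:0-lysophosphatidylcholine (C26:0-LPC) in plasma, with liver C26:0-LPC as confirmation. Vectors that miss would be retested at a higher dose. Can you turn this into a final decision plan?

Change the deciding marker, because your draft could reject every vector that works. Expect roughly no fall in C26:0-LPC over this period, even when total hepatic C26:0, histology and gene expression recover. Liver LPC can persist just as plasma LPC does, and a higher dose is unlikely to move either. It is a minor pool with its own supply and turnover, which the total fatty acid assay hides by summing all chains after hydrolysis.

First, assign expectations by pool and source. By 16 weeks, a good vector should normalize diet-derived phytanic and pristanic acids in liver and plasma, along with the liver's C27 bile acid intermediates. Total C26:0, made mostly within the body, should approach normal in liver, fall mildly in plasma and stay unchanged in brain. Plasma total C26:1 should fall substantially. Brain phytanic acid may drop without local editing, and mature bile acids may be uninformative.

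Second, make total hepatic C26:0, hepatic C27 intermediates and plasma phytanic acid your deciding markers. Measure them in every animal used for LPC.

Third, wherever the controls separate, compute (untreated − treated) / (untreated − wild type) with a confidence interval. Fix a passing threshold beforehand, and favor vectors that approach one at the lower dose.

Fourth, compare both ages before dropping a candidate. Editing can keep rising, so partial early rescue may become nearly complete.

Fifth, check editing, histology and the peroxisomal membrane protein ABCD3. Advance a vector if these and the deciding lipids recover, even with unchanged LPC. Retest at a higher dose when they too remain abnormal.

Keep measuring C26:0-LPC during the long-term work. These expectations come from a single mouse model through 16 weeks, and nobody has established why the marker persists, whether it eventually falls or whether it does harm.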